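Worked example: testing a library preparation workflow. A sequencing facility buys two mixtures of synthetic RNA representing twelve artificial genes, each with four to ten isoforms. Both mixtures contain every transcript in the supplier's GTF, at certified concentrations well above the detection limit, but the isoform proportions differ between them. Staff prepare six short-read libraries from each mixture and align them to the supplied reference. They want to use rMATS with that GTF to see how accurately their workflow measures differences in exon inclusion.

Before interpreting annotation-based splicing calls, compare what the annotation lists with what the sample contains. When a reference includes unexpressed isoforms of active genes, rMATS can construct events with an absent path. Some may be significant even at a strict cutoff, and both paths then need independent verification. In this example, every listed transcript is in both tubes. The genes are complex, but the annotated paths are all real, and the standard analysis applies.

1. Check read quality, mapping rate and coverage for each library. Confirm that replicates group by mixture.

2. List the BAM files for the two mixtures separately. Run rMATS with the complete supplied GTF, specifying read length, strandedness and whether reads are paired.

3. Take the junction-count output and apply a coverage threshold chosen beforehand, such as an average of 20 informative reads per library in each group.

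4. Obtain the measured inclusion level, PSI = (I/Li)/(I/Li + S/Ls). Here I and S are the inclusion and skipping counts, and Li and Ls are their effective lengths. Average within each mixture and subtract to obtain the difference.

5. Call differences at a false discovery rate below 0.05, adding a minimum effect size if the facility normally uses one.

6. Calculate expected inclusion from the certificate. For each event, divide the summed molar concentration of transcripts following the inclusion path by that of transcripts following either path. Subtract between mixtures in the same order as before.

7. Plot measured against expected differences. Report the average absolute error, the share of expected changes detected, and any calls where no change was expected.

Investigate disagreements in the ordinary way, by examining depth, coverage bias, alignment and reads shared among overlapping isoforms. There is no need for a restricted annotation. Removing entries from this GTF would only delete real transcripts and could hide changes the facility wants to measure.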